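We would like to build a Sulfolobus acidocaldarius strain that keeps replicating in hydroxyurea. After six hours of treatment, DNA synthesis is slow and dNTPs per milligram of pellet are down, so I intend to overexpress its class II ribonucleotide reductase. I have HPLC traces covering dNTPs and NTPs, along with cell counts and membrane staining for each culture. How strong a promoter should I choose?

First recalculate your pools per intact cell, because dead, emptied cells still add pellet weight. Summed NTPs can substitute only if they track intact cells, since rising NTPs also mimic shortage.

Hydroxyurea may spare this reductase, letting unused dNTPs accumulate. In Sulfolobus, expect dATP, dGTP and dTTP to double or triple relative to NTPs, while dCTP may halve. Evidence is limited and mixed, so check all four. If most rise, overexpression is unlikely to help. Choose a promoter only if several remain markedly low.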